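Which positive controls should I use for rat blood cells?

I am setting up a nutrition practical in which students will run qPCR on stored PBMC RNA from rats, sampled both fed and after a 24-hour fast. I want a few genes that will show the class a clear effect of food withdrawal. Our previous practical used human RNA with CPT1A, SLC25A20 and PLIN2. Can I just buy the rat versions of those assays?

Test them before building a class around them, because these PPARα targets do not transfer reliably between species. In mouse PBMCs, a 24-hour fast gives no clear increase in Cpt1a or Slc25a20 and actually lowers Plin2. If rats behave similarly, your students would conclude that a good fast had failed.

Add Srebf1, Insig1 and Scd1 as candidates. They belong to the SREBP-1 lipid synthesis pathway, which is turned down as insulin falls, and their decrease is the readout to use in mice. Even there, findings vary between labs, so rats need their own validation.

Pilot all six genes on pairs with a well-fed baseline and a fast documented by weight, glucose, insulin and ketones. Make sure fed expression is comfortably above the detection limit. Normalize each target by subtracting the mean reference Ct, subtract the fed value from the fasted value, and convert that ΔΔCt with 2^(−ΔΔCt). Repression gives values below one. Give the students whichever genes move consistently across your rats. Liver data cannot replace this pilot, since liver and PBMCs can move in opposite directions.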